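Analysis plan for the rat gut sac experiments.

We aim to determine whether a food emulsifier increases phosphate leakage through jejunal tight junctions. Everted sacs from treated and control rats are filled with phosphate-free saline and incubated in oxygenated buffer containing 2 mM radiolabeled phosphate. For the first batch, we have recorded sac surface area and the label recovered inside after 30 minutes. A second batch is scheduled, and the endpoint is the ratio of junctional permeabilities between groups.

Passive flux is equal in both directions when the same gradient is reversed at zero voltage, whereas an absorptive carrier favors one direction. A saturated carrier keeps working, and even a small amount may account for much of the label entering a sac at 2 mM. Greater filling alone therefore cannot establish leakier junctions.

The second batch will use paired everted sacs from each rat. One will follow the existing protocol. Its neighbor will contain 2 mM labeled phosphate and sit in phosphate-free buffer. We will calculate flux per area over an interval in which both gradients remain nearly intact. Because sacs are unclamped, we will measure their voltage and confirm the result in clamped sheets if it is appreciable.

We will report the inward-to-outward ratio with its confidence interval in each group, since the active share is not established for this preparation. Any inward excess will estimate active absorption. Outward flux divided by donor concentration will supply the permeability endpoint, although leaking ligatures or secretion could raise it. The first batch will be reported only as apparent total permeability.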